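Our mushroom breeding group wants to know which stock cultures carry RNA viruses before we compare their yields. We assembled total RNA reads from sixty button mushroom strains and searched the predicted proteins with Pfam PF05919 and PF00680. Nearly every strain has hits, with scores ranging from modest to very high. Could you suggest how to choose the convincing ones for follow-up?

The usual first move is a stricter E-value, but these profiles' source alignments have included reverse transcriptase relatives, so fungal group II intron proteins can pass it too.

Instead, build a phylogeny from each source alignment and use members of known function to locate the viral polymerase and reverse transcriptase branches. Where both occur, train a profile on each. Subtract each hit's reverse transcriptase bit score from its viral polymerase bit score, follow up the clearly positive ones, and set close calls aside. Even if the alignments prove clean, check candidates against known reverse transcriptases.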